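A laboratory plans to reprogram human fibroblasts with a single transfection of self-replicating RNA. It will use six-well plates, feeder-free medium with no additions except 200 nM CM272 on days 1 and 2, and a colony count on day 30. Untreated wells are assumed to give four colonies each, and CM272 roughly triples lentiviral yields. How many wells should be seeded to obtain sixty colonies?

Model answer. Dividing sixty by twelve borrows an enhancement from a vector that need not replicate and applies it to one that must. Where an additive stimulates antiviral genes, a replicating RNA may be eliminated, and the yield can then be zero per well. CM272 stimulates interferon response genes, probably the reason that it can wipe out colony formation after Sendai transduction despite helping lentivirus and episomal plasmids. Five treated wells might therefore yield nothing, and so might fifty.

For this RNA, failure is a suspicion, but production should not depend on the drug. Seed fifteen untreated wells, plus a margin. Confine CM272 to a pilot of three wells against three with vehicle, measuring OAS1, MX1 and MX2 after treatment, and vector RNA and viability through the first week. If vector RNA falls in healthy treated cells, drop the drug or move to plasmids.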